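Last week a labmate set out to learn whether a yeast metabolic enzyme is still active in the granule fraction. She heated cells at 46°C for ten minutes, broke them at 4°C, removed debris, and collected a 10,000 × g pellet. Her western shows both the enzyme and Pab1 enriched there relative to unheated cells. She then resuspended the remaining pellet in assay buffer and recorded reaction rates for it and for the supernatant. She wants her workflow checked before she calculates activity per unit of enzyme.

Native fractionation was the right choice, and she can proceed with the calculation. This kind of preparation becomes misleading when cells have had only mild heat, because a loosely held protein may wash out of its foci although Pab1 still comes down. In that setting, formaldehyde treatment between stress and lysis can preserve the association for blotting. Her cells had severe heat, which yields robust granules, and her own blot confirms that the enzyme was retained. Formaldehyde is unnecessary here and could destroy the activity she wants to measure.

For each fraction, she should take the initial rate, subtract a blank without substrate, and divide by the amount of enzyme in the assayed volume, estimated from unsaturated western bands. She can then compare the pellet value with those of the heated and unheated supernatants. A dilution series will show whether rate is proportional to the material added, and probing for a soluble protein such as Pyk1 will reveal cytosolic carryover. The result should be described as activity in the pellet fraction, since sedimentation alone does not identify the granule.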